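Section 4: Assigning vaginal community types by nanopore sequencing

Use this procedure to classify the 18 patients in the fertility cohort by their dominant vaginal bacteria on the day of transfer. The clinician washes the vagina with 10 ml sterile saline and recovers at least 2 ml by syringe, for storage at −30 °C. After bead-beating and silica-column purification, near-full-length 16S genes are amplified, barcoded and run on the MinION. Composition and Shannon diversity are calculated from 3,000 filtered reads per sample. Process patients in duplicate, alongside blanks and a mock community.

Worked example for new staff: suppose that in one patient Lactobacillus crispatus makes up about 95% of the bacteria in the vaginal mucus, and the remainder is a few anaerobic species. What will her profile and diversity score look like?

I start with whether the wash represents the mucus. Saline collects loose mucus and shed epithelial cells with their attached bacteria, so it samples largely the same material as a swab, although it may under-recover firmly adherent organisms. Here L. crispatus outnumbers everything else 19 to 1. A twofold recovery bias in either direction would give about 90 or 97%, and it would take a nineteenfold bias to bring it down to half. That is implausible for a wash of the same surface. Differences in lysis, primer matching and 16S copy number might similarly move the figure by several points.

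Next I ask whether dilution leaves too little material. Vaginal secretions carry roughly 10⁸ bacteria per gram, so even 0.1 g dispersed in 10 ml leaves about two million cells in the recovered 2 ml. That far exceeds both the usual reagent background and the 3,000 reads analysed. I expect about 2,850 L. crispatus reads and 150 others, with a sampling error of about 0.4 percentage points on the dominant share. An anaerobe at 1% gives about 30 reads and should be visible.

Finally, nanopore errors can assign some reads to close Lactobacillus relatives, which inflates species-level diversity. Scattering 2% of reads across several false species would add roughly 0.1 to the Shannon index. That matters for small differences between patients but would not change her classification, and the mock community will help show its extent.

Her profile should be overwhelmingly L. crispatus, at roughly 90 to 98%, with a small tail of anaerobes, which is community state type I. With four equally abundant minor species, the Shannon index is −0.95 ln(0.95) − 0.05 ln(0.0125), or about 0.27. I would expect a measured value of roughly 0.2 to 0.5 using natural logarithms, well below the 1.5 or more typical of a mixed anaerobic community.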